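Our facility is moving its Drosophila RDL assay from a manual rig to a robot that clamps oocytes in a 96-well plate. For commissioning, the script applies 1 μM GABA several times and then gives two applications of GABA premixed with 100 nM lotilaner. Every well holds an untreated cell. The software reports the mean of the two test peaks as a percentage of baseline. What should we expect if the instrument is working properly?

Each reported value combines a receptor's first encounter with lotilaner and its response after exposure. These go in opposite directions. Although lotilaner is an antagonist, expect about 130% of control initially and about 70% next. A working robot could therefore report a mean near 100%.

Change the script to export individual applications. Verify that your GABA concentration is no higher than roughly EC10. Program five 30-second baseline pulses, one per minute, followed by two to five co-applications with identical timing. For both peak and end current, compute 100 × test / corresponding fifth baseline value. Disable any rule that rejects responses above baseline, and prevent carryover, because prior exposure can hide the increase.

Assign separate wells to fipronil, which should reduce the very first response, and to chirally pure inactive enantiomer, which should remain within about 10% of baseline. For potency, use other wells with 75-second preincubations and GABA near EC50.

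The overshoot has little independent confirmation, so reproduce it on your manual rig before making it an acceptance criterion.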